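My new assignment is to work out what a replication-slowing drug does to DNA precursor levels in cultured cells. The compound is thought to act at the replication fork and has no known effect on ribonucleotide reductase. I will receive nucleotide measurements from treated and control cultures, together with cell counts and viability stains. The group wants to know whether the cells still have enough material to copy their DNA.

Continued production with less consumption should leave a surplus of dNTPs. Two things could disguise that as scarcity: dead cells lower amounts per biomass, and rising NTPs lower dNTP/NTP ratios. So I will normalize to summed NTPs only if that sum tracks intact cell number. Failing that, I will compare each dNTP per intact cell with its control. I need several clear decreases before suggesting restricted supply. Which pools rise differs among systems, and the evidence is mixed, so I will check every dNTP before trusting my prediction.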